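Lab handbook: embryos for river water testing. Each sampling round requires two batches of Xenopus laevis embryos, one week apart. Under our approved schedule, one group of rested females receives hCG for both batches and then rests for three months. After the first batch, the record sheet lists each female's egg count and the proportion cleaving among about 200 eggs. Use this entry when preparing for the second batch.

1. Expect the recorded egg counts again, because one ovulation does not appreciably shrink the next.
2. Multiply the recorded cleavage proportion by 0.65, because second-week eggs tend to fertilise less well.
3. Divide the embryos required by that figure. For 650 embryos after 50% cleavage, inseminate 2,000 eggs. The unadjusted 1,300 could leave you a third short.
4. Score cleavage early, top up if necessary and log the result. Evidence for the decline is thinner than for the steady yield, so our records should eventually set the multiplier.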